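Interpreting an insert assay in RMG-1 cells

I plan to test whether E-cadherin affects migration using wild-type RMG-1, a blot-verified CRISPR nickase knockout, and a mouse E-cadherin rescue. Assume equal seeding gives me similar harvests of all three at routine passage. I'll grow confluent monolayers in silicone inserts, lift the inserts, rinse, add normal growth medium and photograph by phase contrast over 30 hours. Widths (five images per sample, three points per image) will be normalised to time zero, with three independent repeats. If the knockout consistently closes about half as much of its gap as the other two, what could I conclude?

Your comparison assumes that whatever else fills the gap contributes equally in all three lines, and the obvious candidate is division. Thirty hours in growth medium allows roughly one doubling at most, so a slowly growing knockout could close less without moving less. To halve closure, though, division would have to drive much of the advance and be severely reduced in the knockout. Such a defect would compound over several days of culture and give visibly smaller harvests, which you don't see. Growth at passage isn't identical to growth at a confluent edge, but losing E-cadherin would, if anything, tend to relax contact inhibition. Proliferation is therefore an unlikely explanation for a difference this large.

I would also consider whether normalising to time zero really cancels differences in the starting gap. A less cohesive knockout might shed cells when you lift the insert and rinse, and the same advance across a wider gap gives a smaller percentage closure. However, its gap would need to be about twice as wide to account for your result. The insert fixes the starting width, and damage on that scale would be obvious in your first photographs. Looking at the advance in micrometres will confirm this from the images you already plan to take.

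You could reasonably conclude that E-cadherin supports efficient collective migration of RMG-1 cells in this assay. Restoration by mouse E-cadherin ties the defect to loss of the protein and argues strongly against an off-target edit or a peculiarity of the clone. The direction is also biologically sensible, since junctions help an epithelial sheet coordinate its advance. I would report that knockout roughly halves gap closure and that re-expression restores it, noting the similar growth of the lines. Keep the claim to sheet migration, since the assay does not measure the speed of isolated cells or invasion.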